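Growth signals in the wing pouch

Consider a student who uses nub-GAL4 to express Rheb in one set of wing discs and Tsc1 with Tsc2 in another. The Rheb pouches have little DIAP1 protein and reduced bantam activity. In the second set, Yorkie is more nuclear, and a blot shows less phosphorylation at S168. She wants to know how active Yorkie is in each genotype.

Measure target transcription before assigning activity to either genotype. Use several reporters, such as fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, and verify that depleting Yorkie dims them. Where they contradict the other assays, measure enhancer occupancy by chromatin immunoprecipitation.

The familiar signs can fail in both directions. Excess TOR activity lowers DIAP1 and bantam with no detectable loss of Yorkie function, so even their agreement cannot establish inhibition. Suppressing TOR leaves pouch Yorkie more nuclear and less phosphorylated, yet binding and transcription decline. Support for these patterns is narrow, which makes the student's own controls essential.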